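Few sequencing reads from a positive blood culture might suggest that it held little microbial DNA. However, extracts prepared by first removing human cells can be impure and quickly disable the sequencer's nanopores, probably because contaminants come through with the DNA.

Adding extra DNA extract to a rapid sequencing library can also backfire, since one elution buffer reportedly inhibits the preparation, possibly through azide. In each case the target is present, but its company apparently spoils detection.

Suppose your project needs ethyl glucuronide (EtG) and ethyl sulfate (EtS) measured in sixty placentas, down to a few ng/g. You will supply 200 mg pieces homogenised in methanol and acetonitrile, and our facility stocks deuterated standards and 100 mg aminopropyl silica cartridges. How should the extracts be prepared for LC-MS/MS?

Any preparation of crude material can pass along substances that dampen the readout. Tissue constituents would be the contaminants here, and our ion source the affected component, so low exposures might go unreported. Methanolic ammonia elutes troublesome interferences from meconium; for placenta, this remains a suspicion. Simply loading less would cost sensitivity.

Start from the meconium procedure, in which ammonia in acetonitrile releases EtS and leaves both EtG and interferences behind. Collect 1 mL of 5:95 ammonium hydroxide/acetonitrile. Then discard 1 mL of 1% formic acid in methanol and a methanol rinse, dry, and collect EtG with 1 mL of 3% acid in methanol. Evaporate separately. Before submitting specimens, assay all fractions from spiked placenta, and weaken the 1% wash if it contains EtG.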